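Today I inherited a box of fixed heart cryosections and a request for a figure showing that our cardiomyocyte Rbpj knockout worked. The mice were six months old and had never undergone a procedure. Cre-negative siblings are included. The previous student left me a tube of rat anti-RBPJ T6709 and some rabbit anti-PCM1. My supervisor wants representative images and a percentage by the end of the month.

What would make a dark nucleus meaningful? I need the siblings to stain. Their hearts should have little Notch activity, and T6709 staining follows that activity, so it could leave them dark with the protein still there. I'll order D10A4, which recognizes total RBPJ.

That is a rabbit antibody, so using PCM1 would mean direct conjugation or validated sequential staining. Mouse anti-α-actinin with wheat germ agglutinin and DAPI is simpler.

The clone distinction rests largely on chromogenic work, and findings elsewhere are inconsistent. I'll pilot both clones on my cryosections, with and without retrieval. I'll block in 5% BSA, start D10A4 at 1:300 overnight at 4°C, and give the fluorescent secondaries an hour at room temperature.

I'll keep whichever condition separates the genotypes best while leaving knockout non-myocytes positive. My percentage will be 100 × [1 − (knockout positive fraction ÷ sibling positive fraction)], counting cardiomyocyte nuclei only.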